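When you add adeno-associated virus (AAV) to culture medium, a familiar serotype can miss most of the cells that another labels at the same dose. In human stem-cell-derived kidney organoids and epithelial cells grown out of them, AAV6 far outperforms AAV2 and AAV9. After three days, AAV6 labels nearly all cells in a monolayer, AAV2 about a tenth and AAV9 almost none. In intact organoids, AAV6 gives fluorescence across almost the whole organoid, AAV2 gives a weak signal and AAV9 gives no visible signal. A dim organoid invites you to blame penetration, but penetration alone cannot explain this gap, because it also occurs in monolayers. The choice of vector makes the difference. Different receptor use is a possible reason, although differences in stock quality could contribute. Suspect your serotype whenever labelling is weak and you chose it by habit or for its reputation in animals. Otherwise, you can waste weeks cutting up or injecting organoids while keeping a vector that fails even on exposed cells.

1. For broad labelling of these cultures, use AAV6 rather than AAV2 or AAV9.

2. Add it to the medium at a multiplicity of infection of 100,000 (conventionally vector genomes per cell) and read the reporter at 72 hours. Mature organoids can stay intact, suspended individually in a low-adhesion 96-well plate. This dose, timing and format work, but are not known to be the best.

3. In other cultures, compare serotypes before changing the delivery method. Give a few wells or organoids AAV6 or your current serotype, with the same GFP cassette and dose, and compare them with an untransduced control at 72 hours and about a week. Switch if AAV6 clearly labels more of your target cells without harming them.

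4. Measure the outcome you need. Fluorescence across an organoid does not establish that its core or every cell type is labelled, so section and co-stain if those matter to you. Even with broad reporter signal, a base editor split between two AAV6 vectors gives less than a tenth editing in these organoids, so measure editing directly if that is your goal.

The advantage of AAV6 is established for organoids from one differentiation protocol and their outgrowths. It is not a given for other protocols, primary cells, established lines, other tissues or delivery in animals, so compare serotypes there before committing to a large vector batch. For cultures like those described here, start with AAV6. For any other culture that labels weakly, include AAV6 in a serotype comparison before you redesign delivery.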